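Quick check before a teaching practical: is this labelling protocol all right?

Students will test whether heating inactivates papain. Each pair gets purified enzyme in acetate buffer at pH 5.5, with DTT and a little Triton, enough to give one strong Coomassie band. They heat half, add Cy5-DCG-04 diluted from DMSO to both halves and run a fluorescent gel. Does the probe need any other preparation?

Add the probe straight from its DMSO dilution, as planned. Extra preparation matters when scarce proteases sit among many other proteins in an extract. There, the standard ethyl ester can produce mostly nonspecific bands, and an hour in 10 mM NaOH and 10% DMSO converts it to the more selective free acid. Your tubes contain plentiful, purified papain, so there is no crowd of other proteins to obscure it. Include the usual E-64 control, load equal amounts and have the students compare the inhibitor-sensitive signal in heated and unheated samples.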